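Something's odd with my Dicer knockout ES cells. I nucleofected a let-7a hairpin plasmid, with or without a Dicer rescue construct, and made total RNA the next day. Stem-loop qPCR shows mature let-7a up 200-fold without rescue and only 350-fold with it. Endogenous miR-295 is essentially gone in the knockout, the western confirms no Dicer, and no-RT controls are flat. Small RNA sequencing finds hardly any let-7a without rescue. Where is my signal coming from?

Your signal most likely comes from let-7a plasmid DNA carried into the RNA, which happens with both TRIzol and columns. Stem-loop assays can detect DNA encoding the hairpin. Most of that signal needs the RT step, probably because reverse transcriptase also copies DNA, so flat no-RT controls don't exclude it.

The quickest test is to digest 5 µg RNA with 4 units of DNase I in 20 µL of buffer with RNase inhibitor for an hour at 37 °C. Add EDTA to 5 mM, inactivate at 75 °C for 10 minutes, requantify, and assay 10 ng beside a mock-treated aliquot. Signal without rescue should collapse. Run plasmid alone, with and without DNase, to confirm detection and digestion.

If signal survives, suspect unprocessed precursor, which can prime inefficiently and would be missed by a size-selected library. Gel-purify the roughly 18 to 25 nt and 50 to 100 nt fractions and assay both alongside the input. Precursor signal should follow the larger fraction, or be lost from both if it comes from the primary transcript. Ordinary small RNA columns retain the hairpin too.

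If signal stays in the small fraction, consider hairpin breakdown fragments, which may ligate poorly and escape sequencing. A northern on a 15% urea gel is the best fallback, because it distinguishes precursor, fragments and a discrete mature band.

Next time, DNase-treat before RT, use five- to tenfold less plasmid, and harvest at 48 to 72 hours to give Dicer time to work. Check that miR-295 recovers, too. LIN28 in ES cells suppresses let-7 processing, so even a good rescue may yield only modest amounts of mature let-7a.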